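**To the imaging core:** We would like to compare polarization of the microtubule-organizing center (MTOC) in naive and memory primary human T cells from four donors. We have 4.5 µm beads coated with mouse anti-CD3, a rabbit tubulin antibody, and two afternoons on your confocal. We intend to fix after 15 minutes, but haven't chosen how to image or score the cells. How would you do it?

**Reply:** Your target is smaller than the cells, and any distance score will assume that it stays on their surface. A target that gets enclosed can end up next to an organelle simply because space inside is limited.

Jurkat cells can efficiently engulf anti-CD3 beads, and primary T cells can take them up too, though experience varies between labs. If one of your subsets engulfs more, it could falsely appear to polarize better.

Establish where each bead is before measuring to it. After fixing, but before permeabilizing, add fluorescent anti-mouse IgG. Exposed beads will be labeled, and enclosed ones won't. Then permeabilize, stain for tubulin and cortical actin, and take z-stacks, since a single plane can hide uptake. Use the first afternoon to find the fraction engulfed or deeply wrapped in each subset, and report it.

If that fraction is small, score only confirmed surface contacts, counting an MTOC less than 4 µm from the bead's center as polarized. If uptake is common, move both subsets to flat, antibody-coated glass, because the cells left with external beads may be unrepresentative.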